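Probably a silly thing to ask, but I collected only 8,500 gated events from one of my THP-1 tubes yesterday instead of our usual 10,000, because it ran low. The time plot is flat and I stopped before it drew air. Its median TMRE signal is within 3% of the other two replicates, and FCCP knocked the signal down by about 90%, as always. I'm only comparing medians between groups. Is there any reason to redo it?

No, keep it. A median from 8,500 events is only about 8% less precise than one from 10,000, and that sampling error is tiny at either count. The flat time plot, close replicates and normal FCCP response all say the measurement is sound.

Note the event count in your records and analyze it with the others. If your methods give a number, write "at least 8,500 gated events per sample."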